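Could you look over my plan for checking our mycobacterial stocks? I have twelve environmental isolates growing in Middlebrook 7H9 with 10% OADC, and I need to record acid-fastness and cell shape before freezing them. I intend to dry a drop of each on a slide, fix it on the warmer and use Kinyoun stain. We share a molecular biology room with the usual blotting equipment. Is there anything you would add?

I would add a UV-C exposure between the warmer and the stain. With heat alone, much of a broth smear comes off in the rinses, and a healthy stock can look empty. Your medium already supplies about 0.5% albumin, but it needs irradiation to hold the cells well.

Spread 30–50 µL across a circle 1 cm wide, let it dry fully, and warm it at 65°C for 2 hours. If your blotting equipment includes a UV-C crosslinker, put the slides inside, face up and uncovered, and deliver about 2.1 J/cm². The time in seconds is 2,100 divided by the irradiance in mW/cm², which means 10 minutes at 3.5 mW/cm². Otherwise, allow 4 hours or more under the germicidal lamp of a closed biosafety cabinet. Stain normally, treating the cells as potentially alive.

Lamps differ, and UV can weaken acid-fastness, so first try several times on one isolate, in triplicate, with partners shielded by dark paper. Count 100 fields at 1,000× on coded slides and adopt the shortest exposure that leaves plentiful, well-stained rods.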